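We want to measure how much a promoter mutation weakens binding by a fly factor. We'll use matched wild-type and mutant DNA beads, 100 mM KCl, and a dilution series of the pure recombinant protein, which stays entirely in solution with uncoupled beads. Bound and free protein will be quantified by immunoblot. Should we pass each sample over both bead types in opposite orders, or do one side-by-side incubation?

Capture on a solid always raises the question of what else its many weak contacts will hold. When an unknown factor is sought in extract, sticky proteins obscure it, and the share that lands on mutant beads can get it discarded. Opposite-order binding helps by preclearing both halves and depleting the control.

Those difficulties need competing proteins and an identity in doubt. You have one pure, known protein that ignores the bare support, and its binding to mutant DNA is part of what you want to measure. Crossing would only give the second beads unequal inputs.

Use the single side-by-side incubation. Offer both bead types the same concentrations, let binding reach equilibrium, and compare the curves of bound against free protein.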